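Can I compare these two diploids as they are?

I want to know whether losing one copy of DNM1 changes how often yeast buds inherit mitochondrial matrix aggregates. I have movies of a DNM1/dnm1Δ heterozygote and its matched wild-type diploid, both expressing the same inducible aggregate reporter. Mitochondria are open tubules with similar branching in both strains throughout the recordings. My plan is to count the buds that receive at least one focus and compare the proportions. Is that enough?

Best answer: Yes, go ahead. Such comparisons become misleading when fission falls so far that fusion produces nets, as in a complete DNM1 knockout. Nets collect aggregates and can hide poor retention, which is why people turn to dnm1Δ fzo1Δ. Your heterozygote keeps normal tubules, so that complication is absent. Score about 150 to 300 cells per strain across independent cultures, compare the proportions overall and at matched starting focus counts, and give confidence intervals. You can read the outcome as the effect of losing one copy.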